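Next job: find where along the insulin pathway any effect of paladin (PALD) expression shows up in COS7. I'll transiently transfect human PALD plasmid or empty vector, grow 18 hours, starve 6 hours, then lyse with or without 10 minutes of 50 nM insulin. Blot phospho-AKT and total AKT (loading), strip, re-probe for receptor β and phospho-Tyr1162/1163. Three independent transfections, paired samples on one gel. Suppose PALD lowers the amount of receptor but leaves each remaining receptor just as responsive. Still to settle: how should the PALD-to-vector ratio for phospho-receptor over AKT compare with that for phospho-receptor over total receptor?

The two ratios measure different things. Phospho-receptor over AKT tracks activated receptor per amount of lysate, whereas phospho-receptor over total receptor tracks activation per receptor. Ten minutes of 50 nM insulin should drive the receptor close to maximal phosphorylation, and ligand is in large excess, so having fewer receptors will not increase the occupancy of each.

One concern is that heavy PALD overexpression could lower receptor nonspecifically. That limits claims about native PALD, which would need knockdown, but it does not alter the arithmetic under the stated supposition.

Timing and transfection efficiency could shrink the effect. However, 24 hours allows roughly two receptor half-lives, and COS7 cells transfect well. If 60% of cells lost half their receptor, the lysate would retain about 70%, a measurable drop.

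The phospho-antibody also recognises the equivalent IGF-1 receptor sites, which 50 nM insulin can partly activate. If an unchanging contribution made up a fifth of the control signal, that 0.70 would read as 0.76, and the per-receptor ratio as about 1.1. It would have to dominate the band to hide the decrease, and the order of the ratios would hold regardless.

In insulin-stimulated samples, the PALD-to-vector ratio for phospho-receptor over AKT should therefore fall below 1, roughly in proportion to receptor loss, while that for phospho-receptor over total receptor should stay near 1. For the example above, these would be about 0.7 and 1.0, with total receptor over AKT also about 0.7. That pattern places the effect at receptor abundance.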